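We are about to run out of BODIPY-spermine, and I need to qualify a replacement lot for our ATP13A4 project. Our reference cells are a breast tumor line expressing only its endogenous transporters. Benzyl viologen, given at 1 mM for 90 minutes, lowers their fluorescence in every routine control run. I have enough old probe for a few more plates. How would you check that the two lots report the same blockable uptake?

Keep your usual blocker and run the lots side by side. I would question benzyl viologen if you were moving to another cell background or driving uptake by overexpressing ATP13A4, because it can then leave the signal unchanged. You are measuring endogenous uptake in the very cells where it routinely works, so that concern does not apply.

Split one culture into vehicle and benzyl viologen wells for each lot, and include unlabeled cells. Use medium with heat-inactivated serum. After your normal pretreatment, add 1 µM of the appropriate probe for two hours, wash, and acquire everything with the same cytometer settings. Check viability as you go.

For each lot, subtract the treated mean from the vehicle mean. Divide the new lot's difference by the old lot's, repeat on separate days, and see whether the ratio stays as close to one as your normal assay variation allows. Also compare the fluorescence remaining after treatment, since a higher residual could indicate more nonspecific staining.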